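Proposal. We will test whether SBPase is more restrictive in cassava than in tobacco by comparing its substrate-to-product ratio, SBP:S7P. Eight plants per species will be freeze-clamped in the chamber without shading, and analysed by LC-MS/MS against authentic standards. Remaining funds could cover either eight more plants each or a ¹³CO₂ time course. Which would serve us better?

Review. The usual concern is that metabolites change during harvest, but clamping in the light deals with that. Mine is that a whole signal is credited to one working pool, so any bystander detected with it raises the estimate. Microscopists meet this when voltage sensor inside a cell, which cannot report surface voltage, adds fluorescence and skews whole-cell readings.

In cassava, expect about half the measured SBP to stay unlabelled in ¹³CO₂. It may be a separate pool or an indistinguishable compound, and standards catch neither. Tobacco has not shown this, so you could find a twofold difference unrelated to SBPase.

Fund the time course. Label both species at ambient CO₂ concentration, sampling from ten seconds to an hour. Multiply SBP and S7P by the fraction of each that carries any label at the plateau, and present that estimated active ratio with the uncorrected one.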